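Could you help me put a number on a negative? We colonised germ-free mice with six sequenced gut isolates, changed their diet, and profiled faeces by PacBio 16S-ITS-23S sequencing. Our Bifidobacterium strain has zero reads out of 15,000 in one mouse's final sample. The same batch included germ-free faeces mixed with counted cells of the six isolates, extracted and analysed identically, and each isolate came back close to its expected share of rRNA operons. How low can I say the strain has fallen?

You can report it as below about 0.02% of rRNA operons, with 95% confidence.

The ceiling for zero reads among N is roughly 3/(N × r), where r is the strain's recovery relative to the community. Trouble arises when r is unknown, because long amplicon workflows can lose even an abundant genus entirely. Your counted mixture settles that question. It took this very strain, in faeces and alongside the same neighbours, from extraction to classification, and showed that r is close to 1.

Go ahead with the ordinary calculation, using the reads retained after filtering: 3/15,000 = 0.0002, or 0.02%. Give any other negative mouse its own limit from its own read total.

You could write: "The strain was not detected among 15,000 reads (approximate 95% upper limit, 0.02% of operons). Its recovery was verified in a matched faecal control."

Recovery differs between laboratories, so check the mixture again if you change kits or add isolates. For the present statement, you need no second assay.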